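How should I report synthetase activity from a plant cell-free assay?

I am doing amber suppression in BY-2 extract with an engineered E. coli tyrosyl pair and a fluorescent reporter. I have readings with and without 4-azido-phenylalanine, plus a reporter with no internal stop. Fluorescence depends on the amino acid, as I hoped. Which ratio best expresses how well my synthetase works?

Best answer: You need one more reaction before any ratio will tell you that. Leave out the synthetase while keeping everything else, including the azide and tRNA.

In this extract, azido-phenylalanine can support suppression without the engineered enzyme. Native synthetases seem to attach it to the bacterial suppressor tRNA, so you could see your pattern with completely inactive protein. The mechanism is inferred from a little fluorescence evidence in one system, which is another reason to test your own extract.

Run all conditions together in replicate, using purified enzyme, and subtract a no-template blank. Then report:

Gain = (complete − synthetase-free) / reporter without amber.

Show complete/reference and synthetase-free/reference alongside it. Claim activity only for a repeatably positive gain, and describe that as extra yield, since it does not count the molecules your enzyme charged.

If adding enzyme changes nothing, it may be dead or its effect may be hidden. When both reactions are close to the reference, use less azide or tRNA and try an enzyme series that includes zero. Mass spectrometry will not settle this, because either route installs the same residue.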